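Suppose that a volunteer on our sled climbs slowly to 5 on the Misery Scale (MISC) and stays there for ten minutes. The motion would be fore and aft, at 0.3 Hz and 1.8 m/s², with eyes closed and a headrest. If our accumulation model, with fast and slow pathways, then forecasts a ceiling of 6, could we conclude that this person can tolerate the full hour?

You would be taking reassurance from a model that always levels off. A curve with that property cannot warn of a sudden rise, however well it fits the past. Your forecast is such a curve, and the scores between 6 and vomiting represent no known amount of time. You could thus label someone tolerant just before they are sick.

Mild nausea, MISC 6, can become retching or vomiting within 30 seconds, even after a plateau. Sparse evidence puts this at about a quarter of people over repeated rides, and it remains unexplained.

Never prolong a ride on that forecast. Fit MISC = a·t^b against time t for each person: b above 1 flags the worst forecasts, but a lower value doesn't establish safety. To try to avoid vomiting, stop at the first 5 or higher, with no guarantee. If you continue to 6, stop there, with consent obtained and a bag ready for vomiting.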